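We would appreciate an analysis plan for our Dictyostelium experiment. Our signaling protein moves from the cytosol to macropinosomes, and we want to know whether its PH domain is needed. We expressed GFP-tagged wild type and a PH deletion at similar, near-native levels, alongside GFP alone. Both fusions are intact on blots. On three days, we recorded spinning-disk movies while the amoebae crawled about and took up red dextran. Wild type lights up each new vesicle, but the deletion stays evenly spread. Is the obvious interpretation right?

Yes, the movies support a requirement for the PH domain, and you can quantify them as they are.

With a protein that binds membranes reversibly, I would hesitate if the evidence came from fixed, permeabilized cells. Such treatment can extract free protein and flatter a weak binder, or remove bound protein and make a competent one seem diffuse. Your amoebae were crawling and feeding during acquisition, so neither loss had any opportunity to occur.

Proceed with a standard recruitment analysis.

1. Code the filenames, and keep movies in which the cytosol is above background and the vesicles are not saturated.
2. Find newly closed macropinosomes in the dextran channel. Choosing them by GFP would overlook the very events where recruitment fails.
3. Set closure as time zero and track each vesicle, placing a ring of constant width around its edge.
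4. Subtract background in each frame, then divide mean GFP in the ring by mean GFP in nearby cytosol. This ratio also largely cancels gradual bleaching.
5. Average the ratio over the same time window for every construct. Combine vesicles within each cell, aiming for 20 to 30 cells per construct, and then combine cells within each day.
6. Plot the three daily means for wild type, the deletion and GFP alone, and report the differences with their uncertainty.

If wild type rises while the deletion tracks GFP alone, state that the PH domain is required for efficient recruitment to macropinosomes. Avoid claiming that binding is zero, since a small bound pool can hide against the cytosol.

No further imaging is needed for that conclusion. Should you later switch to stained samples, compare them with these movies first, because labs have had mixed results in preserving such localizations.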